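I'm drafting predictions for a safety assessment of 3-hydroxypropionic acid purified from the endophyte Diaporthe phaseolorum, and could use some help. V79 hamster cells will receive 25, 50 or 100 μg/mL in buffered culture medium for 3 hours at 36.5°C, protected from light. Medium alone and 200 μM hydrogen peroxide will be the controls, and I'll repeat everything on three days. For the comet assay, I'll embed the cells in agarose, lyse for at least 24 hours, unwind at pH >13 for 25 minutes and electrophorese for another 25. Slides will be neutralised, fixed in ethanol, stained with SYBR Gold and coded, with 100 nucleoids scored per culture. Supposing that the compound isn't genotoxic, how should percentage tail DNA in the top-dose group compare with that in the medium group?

With a molecular mass of about 90, 3-hydroxypropionic acid at 100 μg/mL is roughly 1.1 mM. Its pKa is near 4.5, so it releases almost all of that acid into the medium. Acidification can produce DNA damage unrelated to a compound's reactivity, but generally requires a fall to around pH 6.5 or below. Ordinary media contain roughly 15–45 mM bicarbonate, well over ten times the added acid, so the expected fall is only around a tenth or two of a unit, and less after carbon dioxide equilibrates. The added 1–2 mOsm is likewise negligible beside about 300 mOsm.

Cell death is another possible source of tails, since dying cells fragment their DNA. To shift the group result appreciably, the treatment would probably need to kill a substantial fraction, roughly a quarter or more, with fragmentation under way within three hours. That is unlikely for about 1 mM of a small, largely ionised hydroxy acid with no detergent action or strongly reactive group. A parallel viability count would document this, with heavily fragmented hedgehog nucleoids recorded separately.

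The long lysis and alkaline unwinding could raise background migration somewhat by revealing alkali-labile sites. Both groups receive the same handling, however, and the background would have to reach several tens of percent to compress the useful range. Cold lysis for a day and 25 minutes each of unwinding and electrophoresis should leave it well below that.

Percentage tail DNA at 100 μg/mL should therefore be about the same as in the medium group, with both low, roughly 2–10%, and no consistent trend across doses. The 200 μM peroxide control should be clearly higher, showing that the assay could have detected damage.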